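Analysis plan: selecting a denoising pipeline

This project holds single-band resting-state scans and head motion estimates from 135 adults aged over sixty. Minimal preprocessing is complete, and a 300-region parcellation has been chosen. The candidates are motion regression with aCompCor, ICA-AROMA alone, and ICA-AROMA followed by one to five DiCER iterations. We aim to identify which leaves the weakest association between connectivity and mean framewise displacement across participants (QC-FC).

Every candidate containing ICA-AROMA will be executed ten times from the ICA onward. Its random initialization affects even cohort-level results, and DiCER magnifies the effect enough that a single execution could select the wrong winner. The deterministic aCompCor candidate will be executed once.

Only the seeds will change. We will archive them, disable cached ICA outputs and check that decompositions differ. Each execution will have its own tissue signals, DiCER regressors, filtered series, connectivity matrices and QC-FC.

Our primary outcomes will be signed mean and median absolute QC-FC, each presented as a mean and range over executions. We will add executions until s/√K is small beside the gap between candidates, where s is the standard deviation over K executions. Wherever a competitor lies inside another's range, we will declare their order run-dependent. A paired participant bootstrap of the run-averaged difference will quantify sampling uncertainty.

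Because additional DiCER iterations can narrow QC-FC while harming other properties, we will also examine preserved network structure and the rank correlation of QC-FC with inter-regional distance in every execution.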